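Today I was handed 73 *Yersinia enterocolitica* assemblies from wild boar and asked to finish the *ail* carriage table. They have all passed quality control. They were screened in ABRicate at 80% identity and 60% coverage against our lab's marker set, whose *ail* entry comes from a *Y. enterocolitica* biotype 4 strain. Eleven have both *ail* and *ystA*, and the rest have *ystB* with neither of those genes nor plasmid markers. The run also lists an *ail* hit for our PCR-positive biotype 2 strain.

Can I take the 62 negatives at face value? I would hesitate if they came from stock VFDB, which at these thresholds can miss *ail* in every *Y. enterocolitica* carrier while still picking up other virulence genes and the *Y. pseudotuberculosis* version. That probably happens because the reference belongs to another species and is too divergent. In that situation, I would need to test a known carrier of my own species and confirm by annotation before claiming absence.

Here, though, the reference is already from *Y. enterocolitica*, so that mismatch is absent. Our known carrier was also detected in the same run. The other markers agree, since *ail* accompanies *ystA* and no negative isolate has *ystA* or plasmid genes. I have no reason to redo the search.

I'll report *ail* in 11 of 73 isolates and mark the rest negative. The footnote will give the marker set version, reference strain, thresholds and control result, as usual. The table can go out this afternoon.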